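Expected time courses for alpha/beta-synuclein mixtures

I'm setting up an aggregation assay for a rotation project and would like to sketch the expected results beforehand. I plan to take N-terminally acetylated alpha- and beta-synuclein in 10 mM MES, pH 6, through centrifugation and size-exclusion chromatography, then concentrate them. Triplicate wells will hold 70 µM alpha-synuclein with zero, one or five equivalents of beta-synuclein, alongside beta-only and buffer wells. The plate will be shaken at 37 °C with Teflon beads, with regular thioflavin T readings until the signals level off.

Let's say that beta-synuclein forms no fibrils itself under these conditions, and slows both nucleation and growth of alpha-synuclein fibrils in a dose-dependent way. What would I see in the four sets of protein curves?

Thioflavin T brightness depends on fibril structure and dye binding as well as fibril mass, so a lower plateau alone would not establish inhibition. Your prediction concerns timing, however, and you are following each curve to its plateau. Making a signal dimmer by a constant factor changes neither its half-time nor its normalised shape, so the slowing will still be evident.

Alpha-synuclein alone should give a sigmoidal curve with the shortest lag and steepest rise. With one equivalent of beta-synuclein (70 µM), the lag should lengthen and the rise become shallower. Five equivalents (350 µM) should give the longest lag and slowest rise, possibly requiring a considerably longer run. Beta-synuclein alone should stay flat, near the buffer baseline.

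The mixtures may level off lower, but slower kinetics do not require this, so leave their final heights open in your sketch. Expect some scatter in lag among triplicates, and compare lag times, half-times and normalised slopes, which should show progressively slower aggregation as beta-synuclein increases.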